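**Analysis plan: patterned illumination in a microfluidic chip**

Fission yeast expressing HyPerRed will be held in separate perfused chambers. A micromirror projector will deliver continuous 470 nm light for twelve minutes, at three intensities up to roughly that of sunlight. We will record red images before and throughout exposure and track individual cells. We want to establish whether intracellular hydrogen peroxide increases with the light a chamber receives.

The projected light will strike the sensor for twelve unbroken minutes, and blue light bleaches HyPerRed. Since oxidation brightens it only about twofold at most, accumulating losses can dominate. We therefore expect raw traces to hold level for about two minutes and then drop, fastest in the brightest chambers, even if those contain the most peroxide. This shape has limited support, so we will measure it on our chip.

Each intensity will also be applied to chambers expressing the peroxide-insensitive C199S variant, with identical imaging. We will not fit a bleaching curve to the active sensor, because it would absorb real signal.

For both probes, each cell's median fluorescence will be converted to f(t) = F(t)/F(before). Our outcome will be R(t) = f_sensor(t)/mean[f_C199S(t)], matched for intensity and time. Peroxide should make the sensor fade less, giving R above 1.

We will plot mean R and its uncertainty beside both uncorrected traces, and compare the probes' per-cell f values with a Mann–Whitney test. R assumes equal bleaching of the probes and will be reported as a relative change.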